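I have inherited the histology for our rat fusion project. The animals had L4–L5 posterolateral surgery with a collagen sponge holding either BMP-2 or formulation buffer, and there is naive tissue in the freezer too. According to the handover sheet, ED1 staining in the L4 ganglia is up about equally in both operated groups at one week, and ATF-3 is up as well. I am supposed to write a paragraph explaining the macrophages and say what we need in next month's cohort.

My first impulse is to write that the dissection injured the nerves and macrophages followed. But the two groups share a sponge as well as an operation. Macrophages clear collagen, and a buffer-soaked sponge can increase their numbers in a ganglion it probably isn't touching. Does ATF-3 decide the matter? It doesn't, because surgery alone can induce just as much ATF-3 while leaving fewer macrophages. I would risk charging the operation for something the implant did.

What I need above all is a group with identical exposure and bone preparation, closed without a sponge. The naive tissue can't do that job, since it lacks both the operation and the implant.

I'll request that group alongside fresh buffer and BMP-2 groups. We'll collect around day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages. I'll count ED1-positive cells per area in both ganglion and spinal nerve, as bulk CD68 mRNA could blur a real difference.

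For each outcome I'll work out three quantities:

- The surgical effect is surgery alone minus naive.
- The implant effect is buffer sponge minus surgery alone.
- The added drug effect is BMP-2 sponge minus buffer sponge.

If the implant effect is near zero for ATF-3 but clearly positive for ED1, injury isn't the whole explanation. That still wouldn't make the cells harmful. If they arrive after pain has eased, without an inflammatory gene signature, they may be doing resorption or repair.

The evidence for all this is slim, so I need an estimate for our own product. That estimate will include the acidic buffer unless we add saline-soaked sponges.

Today I can write: "Macrophages increased in both implanted groups, with no detectable added effect of BMP-2. The buffer-soaked sponge is a likely contributor, although this design cannot separate it from surgery."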